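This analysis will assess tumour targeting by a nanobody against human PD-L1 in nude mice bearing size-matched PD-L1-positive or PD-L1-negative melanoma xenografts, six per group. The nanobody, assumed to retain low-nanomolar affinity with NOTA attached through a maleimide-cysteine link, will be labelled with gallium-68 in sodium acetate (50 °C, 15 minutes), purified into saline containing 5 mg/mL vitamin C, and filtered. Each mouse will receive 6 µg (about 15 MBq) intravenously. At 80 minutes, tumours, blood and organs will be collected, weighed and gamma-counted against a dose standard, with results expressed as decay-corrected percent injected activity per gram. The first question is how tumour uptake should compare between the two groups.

Your counter measures gallium wherever it ends up, so the first thing to consider is whether it stays on intact nanobody. Released gallium would bind transferrin, raising blood activity and uptake in both tumour types. To erase the contrast, though, a large fraction would have to be released early. Gallium-NOTA is very inert over this period, your labelling conditions are mild for a nanobody, purification removes unbound gallium, and vitamin C limits radiolysis. Maleimide adducts can exchange with plasma thiols, but mostly over many hours to days, whereas this tracer will largely have bound or cleared within the first hour. Breakdown should therefore be minor.

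I also considered whether the injected mass could saturate the target. Six micrograms is about 0.4 nmol, which could briefly give blood concentrations of roughly a couple of hundred nanomolar. However, renal clearance is rapid and tumour tissue sees much less than that peak. This is an ordinary nanobody imaging dose. Partial occupancy could trim the percentage uptake if expression is modest, but is unlikely to bring it down to that of a negative tumour. Size matching and the fast washout of unbound nanobody also leave little room for passive retention to dominate.

You should expect clearly higher uptake in the PD-L1-positive tumours, probably by several-fold. As a rough estimate, positive tumours might reach one to a few percent of injected activity per gram, against about half a percent or less in negative tumours, with the absolute values depending on expression and perfusion. Blood and muscle should be low by 80 minutes. The kidneys will probably be much hotter than either tumour, reflecting normal filtration and tubular retention of nanobodies. That pattern would support specific targeting of human PD-L1, and the comparison is sound as planned.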